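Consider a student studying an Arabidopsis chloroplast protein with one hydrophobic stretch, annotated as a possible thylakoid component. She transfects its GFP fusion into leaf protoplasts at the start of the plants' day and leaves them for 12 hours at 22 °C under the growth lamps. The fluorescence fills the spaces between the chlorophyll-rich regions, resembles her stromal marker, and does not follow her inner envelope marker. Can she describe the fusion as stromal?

First check whether the cells had light between transfection and imaging. We ask because a chloroplast in darkness goes on importing protein while delivery to the thylakoids can stall. After a night in a cupboard, a true thylakoid protein can therefore look convincingly stromal. Had that been her procedure, we would want matched lit and dark plates before naming a compartment.

Her cells, however, spent all 12 hours under growth lamps, during the donor plants' own day. A stall caused by darkness cannot explain what she sees, and she can read the images in the ordinary way.

She should take roughly 16 cells and correlate GFP with both chlorophyll and the envelope marker. A chlorophyll correlation near zero fits the stroma, whereas thylakoids would give something like 0.7. Poor agreement with the envelope marker deals with the remaining alternative.

So yes, she reports that the fusion is stromal in these cells, and she states her incubation conditions. One predicted hydrophobic stretch is no reason to overrule that observation.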